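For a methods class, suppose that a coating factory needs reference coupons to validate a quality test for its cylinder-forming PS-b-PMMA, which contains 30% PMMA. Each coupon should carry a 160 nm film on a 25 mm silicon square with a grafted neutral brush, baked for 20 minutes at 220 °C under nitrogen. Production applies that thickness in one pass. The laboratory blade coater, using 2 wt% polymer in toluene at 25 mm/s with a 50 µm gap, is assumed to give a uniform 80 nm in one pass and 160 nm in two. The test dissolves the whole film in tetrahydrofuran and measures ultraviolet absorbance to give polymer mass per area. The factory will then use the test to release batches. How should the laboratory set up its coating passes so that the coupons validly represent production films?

Must I copy production's single pass? Only if the number of passes changes something the test can detect. The test dissolves the whole film and measures absorbance, chiefly from the styrene units, so what matters is how much polymer is present, its composition and whether it all dissolves.

Could the second pass redissolve the first? Toluene dissolves both blocks, so ordinarily I would doubt that the thicknesses add. Here, however, two passes are stated to give a uniform 160 nm, so any redissolution is already included in that result.

Could two passes leave a buried interface or different cylinder orientation? They might, and that would matter for microscopy, scattering or etching. Neither feature survives dissolution in tetrahydrofuran. The same copolymer also has the same 30% PMMA content however it is applied, so its absorbance per unit mass is unchanged.

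Could equal thickness conceal unequal mass, or trapped toluene that absorbs in the ultraviolet? Twenty minutes at 220 °C puts this very thin film far above both blocks' glass transitions and toluene's boiling point. I expect it to lose its solvent and relax to essentially the same density by either route.

Would the brush or the bake alter recovery? The grafted brush should stay on the silicon regardless of the number of passes. A single final bake under nitrogen gives the specified thermal treatment, and coating twice introduces no chemistry that would make the polymer insoluble.

Would developing a one-pass recipe gain anything, then? It would mean changing the concentration or speed and establishing uniformity again, only to put an equivalent solution in the cuvette.

I would therefore use two passes on the brushed silicon at the existing settings of 2 wt% in toluene, 25 mm/s and a 50 µm gap, followed by the specified bake. Given the stated thickness and uniformity, I am highly confident that these coupons will represent production films for this test of mass per area.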